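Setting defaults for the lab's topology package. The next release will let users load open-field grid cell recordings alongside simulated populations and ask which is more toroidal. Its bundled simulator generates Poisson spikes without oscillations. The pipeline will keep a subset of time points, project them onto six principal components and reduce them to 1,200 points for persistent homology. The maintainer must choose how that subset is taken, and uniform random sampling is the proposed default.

1. Implement two selectors, the 15,000 most active vectors and equally sized random draws. Random selection severely weakens recorded tori while strengthening plain Poisson ones, so either default alone can decide a user's ranking.

2. Run both on one recording and one matched simulation, with a few draws and identical processing. Score H1 and H2 separately against an ideal torus, since both must fit.

3. Flag changes in ranking or verdict that exceed the spread across draws, so ordinary sampling noise is not mistaken for a reversal.

4. Bundle a simulator that multiplies all rates by one shared, rectified sum of cosines, preserving mean rate. It responds to selection like recordings and matches them better on the most active vectors. If high activity in real cells marks orderly oscillation peaks, that would account for the resemblance.

5. When flagged, suggest starting with both rules on every dataset, with about 20 draws and simulation runs, to expose the disagreement. Otherwise keep one rule and log the check.

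Ship with the two-selector check switched on.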